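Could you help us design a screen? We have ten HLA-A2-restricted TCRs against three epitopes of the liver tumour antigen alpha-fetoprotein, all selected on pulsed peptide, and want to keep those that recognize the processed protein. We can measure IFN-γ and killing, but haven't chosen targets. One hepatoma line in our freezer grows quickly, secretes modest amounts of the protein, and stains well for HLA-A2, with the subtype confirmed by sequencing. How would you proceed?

HLA loss or mismatch is the standard concern with tumour lines, but your staining and typing answer it.

What I would resist is letting that convenient line judge all three epitopes. Producing a protein doesn't guarantee showing enough of each peptide, and a receptor facing too little looks just like one that cannot recognize processed antigen. With your modest producer, you might discard every TCR against the least well displayed epitope.

Hepatitis B gives reason for caution. A TCR against the envelope epitope S172 can ignore the antigen-positive line HepG2.2.15, yet kill a HepG2 line making more envelope and recognize transfected HLA-A2-positive HeLa. Limited antigen and middling avidity may account for this, perhaps with a contribution from cell type. That evidence concerns one epitope, so for your protein it is only a suspicion, which comparing targets will test.

Reject nothing on the silence of that one line, and vary both antigen abundance and cell background from the outset. Use your hepatoma, the same line overexpressing full-length alpha-fetoprotein, and HLA-A2-positive HeLa carrying the same construct. Add verified antigen-negative counterparts of both backgrounds. Start with TCR-positive effectors at 1:1 to 1:50, and take both readouts at about 72 hours.

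For each epitope, find the targets on which at least one TCR responds antigen-specifically, and count failures only there. If there are none, increase expression and change background before blaming the receptors.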